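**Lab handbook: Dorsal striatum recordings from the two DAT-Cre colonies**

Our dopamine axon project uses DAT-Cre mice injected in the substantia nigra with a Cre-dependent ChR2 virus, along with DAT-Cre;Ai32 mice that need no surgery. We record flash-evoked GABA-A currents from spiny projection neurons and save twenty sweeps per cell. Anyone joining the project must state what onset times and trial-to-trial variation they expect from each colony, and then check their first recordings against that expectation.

1. **Expect later onsets in Ai32 mice, with equally low jitter.** Lower expression probably delays axonal spikes by a repeatable amount. A constant delay adds no spread, because SD(L + c) = SD(L), so scaling jitter up with latency would overestimate it.
2. **Give both colonies 1 ms wide-field flashes at about 5 mW/mm² every 30 seconds.** Near-threshold light could break the expectation. Record at 32–34°C with ionotropic glutamate and GABA-B receptors blocked.
3. **Measure flash-to-onset latency, L, in each sweep.** Jitter is its standard deviation within a cell, which an averaged trace hides.
4. **Plot latency against sweep number.** Drift masquerades as jitter.
5. **Compare per-cell means and standard deviations separately.** Use Mann–Whitney tests with confidence intervals, because the evidence for equal jitter is modest and small differences may exist.
6. **Report latency by colony.** Pooling mixes in the offset, whose size you should take from pilot cells.
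7. **Vary light power if you see failures or scatter.** These suggest marginal stimulation or polysynaptic recruitment, whereas lateness alone establishes neither.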